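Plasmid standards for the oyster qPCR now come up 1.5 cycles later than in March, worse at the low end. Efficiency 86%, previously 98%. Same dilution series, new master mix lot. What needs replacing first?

Replace the dilution series first. Dilute plasmid sticks to tube walls and deteriorates with storage and thawing. The lowest standards lose proportionally most, which steepens the curve and lowers the apparent efficiency.

Take an untouched stock aliquot, requantify it by fluorometry, and make fresh tenfold dilutions in low-bind tubes. Use 10 mM Tris, 0.1 mM EDTA, pH 8, with 10 to 50 ng/µl of carrier such as yeast tRNA. Keep the plasmid in the same form as in March, since supercoiled and linear templates can amplify differently.

Run the old and fresh series in triplicate on one plate, with both mix lots if any old mix remains. If fresh standards restore the March Cq values and a slope near -3.37, you are done. If they look poor only with the new mix, replace that lot. If both lots look poor, try fresh primers and probe, if used. Without old mix, a well-stored oyster extract with a known March Cq is a useful cross-check. Use the same threshold settings throughout.

From now on, freeze concentrated single-use aliquots and make the low standards on the day. Also revisit oyster results calculated from the drifting curve, because weakened standards overestimate copy number, by roughly threefold for 1.5 cycles.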